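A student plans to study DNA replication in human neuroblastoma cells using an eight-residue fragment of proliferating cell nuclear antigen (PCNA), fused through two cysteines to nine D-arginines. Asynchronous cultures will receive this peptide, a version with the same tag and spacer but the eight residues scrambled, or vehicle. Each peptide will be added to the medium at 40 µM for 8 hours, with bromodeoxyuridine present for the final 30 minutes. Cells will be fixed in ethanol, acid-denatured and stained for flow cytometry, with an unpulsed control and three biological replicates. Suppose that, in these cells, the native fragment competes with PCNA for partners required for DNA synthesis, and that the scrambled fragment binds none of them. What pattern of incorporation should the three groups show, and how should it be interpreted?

The native peptide should reduce bromodeoxyuridine incorporation, while scrambled and vehicle cultures should show similar, brightly labelled S-phase populations. This indicates sequence-specific inhibition of DNA synthesis.

Competition for PCNA's partners slows replication, so cells with S-phase DNA content incorporate less label during the pulse. Their signal shifts towards the background set by the unpulsed control, and fewer may score positive.

Could the scrambled peptide simply enter cells less well? Uptake is driven mainly by the nine D-arginines, and both peptides share that tag, the spacer, composition and net charge. Reordering eight residues is unlikely to change delivery enough to explain a clear difference, so the effect can reasonably be attributed to the PCNA sequence.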